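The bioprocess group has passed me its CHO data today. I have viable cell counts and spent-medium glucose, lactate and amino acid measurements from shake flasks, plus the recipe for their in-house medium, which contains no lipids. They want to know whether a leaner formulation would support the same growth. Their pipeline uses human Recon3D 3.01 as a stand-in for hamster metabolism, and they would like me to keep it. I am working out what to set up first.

Cells that keep growing without supplied lipid must build their own membrane acyl chains, so my model must do so too. Recon3D 3.01 makes fatty acyl-CoAs but never turns them into the Rtotal placeholders its phospholipids require. Borrowing it for hamster cells carries that gap along. Its default triglyceride sink would feed the cells for free and flatter any lean recipe, while simply shutting it would stop growth.

I will shut sinks and demands, allow only medium components and oxygen in, and leave secretion alone. Then I will add three cytosolic reactions: stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, Rtotal-CoA ↔ Rtotal2-CoA, and Rtotal-CoA ↔ Rtotal3-CoA. I should ask for a fatty acid profile to replace those guessed proportions, with CoA still balanced.

Each donor must pass a temporary demand test, and I cannot count on linoleate being synthesised. Next I need phospholipids and biomass to form, and no ATP or carbon to appear with uptake shut. Only then will I trim nutrients. This use in CHO is unvalidated, so the chosen recipe needs a flask test.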